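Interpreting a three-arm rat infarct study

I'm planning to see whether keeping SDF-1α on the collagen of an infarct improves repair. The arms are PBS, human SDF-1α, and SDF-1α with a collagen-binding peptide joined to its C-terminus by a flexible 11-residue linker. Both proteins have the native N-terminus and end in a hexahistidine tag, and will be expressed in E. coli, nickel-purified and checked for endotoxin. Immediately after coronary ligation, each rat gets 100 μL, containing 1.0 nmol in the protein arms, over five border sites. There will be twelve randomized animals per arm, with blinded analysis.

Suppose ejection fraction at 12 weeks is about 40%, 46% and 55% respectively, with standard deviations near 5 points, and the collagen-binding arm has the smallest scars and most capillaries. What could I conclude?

The comparison that matters is between the two proteins, and they are well matched in molar dose, tag and expression host. With twelve rats per arm and standard deviations of 5, each difference has a standard error of about 2 points. The fusion's 9-point advantage therefore has a 95% interval of roughly 5 to 13, and SDF-1α's 6-point advantage over PBS has one of roughly 2 to 10.

One concern is that the added peptide could disturb folding or receptor binding. However, SDF-1α activates CXCR4 through its N-terminus and binds through its core, while your addition sits at the other end, behind a flexible linker. Any damage would also tend to weaken the fusion, working against the result you describe. To explain that result without collagen binding, the fusion would have to be substantially more active in its own right, or the unfused preparation substantially less well folded. Neither is especially likely, and a side-by-side chemotaxis dose response would confirm comparable potency.

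You might also wonder whether there is collagen to bind immediately after ligation, before a scar has formed. Myocardium already has an interstitial collagen network, and injection puts the protein directly into it. Free SDF-1α, at only about 8 kDa, should largely disperse or be degraded within hours to a day or so, leaving plenty of room for anchoring to extend exposure.

You could conclude that SDF-1α improves function after infarction, and that the collagen-binding version does better at the same molar dose, with smaller scars and more capillaries supporting better repair. Local retention is the likeliest explanation. To state that mechanism as demonstrated, measure the tagged proteins in the border zone of a few additional rats over the first days. These endpoints alone would not establish stem cell recruitment or new muscle formation, since preserving existing myocardium could produce the same benefits.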